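A toxicologist naturally assumes that if a control poison makes kidney cells release the injury marker KIM-1, other harmful compounds will too. Yet some kill without raising it, possibly by suppressing the shedding on which release depends. The control validates the marker only for its own kind of injury.

A microscopist may likewise trust a diffraction signal because normal motor proteins produce it on binding microtubules. A flexible mutant can bind just as densely and give little signal, because diffraction also demands orderly positioning.

In both, the control satisfies a hidden requirement that a truly active sample may not.

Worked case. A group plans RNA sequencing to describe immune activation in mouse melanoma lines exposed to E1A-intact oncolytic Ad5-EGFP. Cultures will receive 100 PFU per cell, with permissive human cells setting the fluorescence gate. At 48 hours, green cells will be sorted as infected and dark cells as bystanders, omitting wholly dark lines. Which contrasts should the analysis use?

Every contrast inherits the gate's assumption. The human cells, like the control poison and the rigid motor, complete all the steps between activity and signal. Mouse cells may stop after early viral expression. Infected cells would then be labeled bystanders, their responses attributed to signals from neighbors, and entire responsive lines omitted.

Darkness does not establish failed entry. At least one mouse line expresses E1A, raises MHC I and CD80, and responds in vivo without detectable EGFP, hexon or killing.

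The group should first blot for E1A at 24 and 48 hours, using up to 1,000 PFU per cell, the human control and an immediately washed sample. It should keep every line with new E1A, abandon the EGFP sort, and contrast all live exposed cells with mock cultures across at least three independent experiments.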